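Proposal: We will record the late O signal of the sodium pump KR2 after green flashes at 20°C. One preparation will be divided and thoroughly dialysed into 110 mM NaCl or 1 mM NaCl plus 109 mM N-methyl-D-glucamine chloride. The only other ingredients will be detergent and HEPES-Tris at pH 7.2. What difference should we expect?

Review: Batch variation would be the usual objection, but both samples come from one preparation.

The low-sodium reference does contain a great deal of substitute, and an active substitute can conceal a real difference. The control compound CLR03, for instance, can harm serum-free fibroblasts for unknown reasons, making its active analogue's inhibition look weak.

For that to happen here, the replacement ion would have to support the signal. Potassium can be weakly pumped by KR2 and probably gives a small O signal, although reports are mixed and anyone using it should check against a potassium-free buffer. Your recipe contains none, and its bulky replacement cation is not transported.

Expect strong O in high sodium and barely detectable O in low sodium. Run the two buffers as written, and report the difference as sodium dependence of the signal. That wording is right because O can vary without transport varying, and its loss does not show proton pumping.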